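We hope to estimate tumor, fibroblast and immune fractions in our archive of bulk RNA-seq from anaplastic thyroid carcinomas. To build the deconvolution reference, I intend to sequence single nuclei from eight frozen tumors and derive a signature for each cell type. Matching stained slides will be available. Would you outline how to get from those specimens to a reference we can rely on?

In frozen anaplastic thyroid carcinoma, most of a tumor's nuclei can belong to a high-mitochondrial cluster, even with good RNA and adequate gene counts. Only some tumors behave this way. The cluster contains microenvironment nuclei as well as epithelial-derived nuclei that are probably cancerous and can be uncommon outside it. Filtering at the usual 5% could leave your tumor signature resting on a few leftovers, and every bulk estimate would inherit that weakness.

1. Select specimens with an RNA integrity number no lower than 7.
2. Correct ambient RNA and take out doublets, since both mix the signatures you want to separate.
3. Retain your UMI and gene thresholds, but lift the mitochondrial cap to 50%. This is the step that matters most. The cap is a working choice that keeps the cluster, and it still awaits comparison with stricter caps.
4. Regress out mitochondrial content using SCTransform, then cluster. The group can survive regression, which is no reason to delete it.
5. Subcluster that group and identify each lineage through several markers. Thyroglobulin alone is unreliable because it circulates as ambient RNA. Take particular care over apparent fibroblasts, as anaplastic cells can resemble them and would contaminate your stromal signature.
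6. Discard profiles only if they have few genes, few intronic reads and no evident lineage. Tag the others as high-mitochondrial, without calling them dying.

If your facility delivers data already cut at 5%, return to the raw matrices and run both limits. Compare the added nuclei with the rest for gene counts, intronic reads, lineage and inferred copy number. This reveals what filtering lost, though not why the signal is there. If many good nuclei vanish or the malignant fraction moves, use the relaxed version and report both. Otherwise keep the strict version and check tumor content against your slides, because neither includes nuclei above 50% or those lost during isolation.

Finally, derive each signature from all the accepted nuclei of that lineage.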